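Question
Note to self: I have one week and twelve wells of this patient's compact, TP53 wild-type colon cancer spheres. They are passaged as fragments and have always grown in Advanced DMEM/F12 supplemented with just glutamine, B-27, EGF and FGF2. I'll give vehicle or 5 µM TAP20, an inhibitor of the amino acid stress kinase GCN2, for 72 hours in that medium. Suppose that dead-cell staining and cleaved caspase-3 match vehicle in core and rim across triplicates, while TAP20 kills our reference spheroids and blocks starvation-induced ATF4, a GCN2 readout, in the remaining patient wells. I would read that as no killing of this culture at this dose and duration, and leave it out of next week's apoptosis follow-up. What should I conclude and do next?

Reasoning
Your proposed reading is narrow, so the question is whether anything could make even that statement false.

An inactive compound would do it, but the same inhibitor kills the reference spheroids. Failure to act in this patient's cells, through efflux for example, is answered reasonably well by the loss of starvation-induced ATF4. Poor penetration into compact spheres could spare the core, yet it would not explain an equally unaffected rim. Caspase-3 alone could miss non-apoptotic death or an early wave of apoptosis, but the dead-cell stain also matches vehicle, and substantial killing in compact spheres should leave visible dead material.

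The medium deserves more thought. Advanced DMEM/F12 is rich in amino acids, so the cells may have little need for GCN2, and standard B-27 contains antioxidants that could soften some kinds of stress. Your ATF4 result shows that the drug can block the pathway during starvation, without showing that the pathway is active during ordinary growth. That would matter if you were declaring the tumour independent of GCN2. However, this is the medium the culture has always grown in, and your claim concerns this culture. Nor have you added a temporary survival aid, such as a ROCK inhibitor after dissociation, that might mask killing only during the assay, though results on such masking differ between labs.

Wild-type TP53 could favour arrest over death, and these stains would miss slowed growth. But arrested cells would still offer nothing to an apoptosis follow-up, and one culture cannot tell you whether its genotype explains the outcome. Triplicates could also miss a slight increase in death, although an effect that small would be a poor use of scarce material next week.

None of these objections overturns your interpretation, and I am fairly confident in it. If the results come out as described, record that 5 µM TAP20 for 72 hours caused no detectable killing of these spheres in their usual medium, despite evidence that it can inhibit the pathway in them. Run the week as planned and leave this culture out of the apoptosis follow-up.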